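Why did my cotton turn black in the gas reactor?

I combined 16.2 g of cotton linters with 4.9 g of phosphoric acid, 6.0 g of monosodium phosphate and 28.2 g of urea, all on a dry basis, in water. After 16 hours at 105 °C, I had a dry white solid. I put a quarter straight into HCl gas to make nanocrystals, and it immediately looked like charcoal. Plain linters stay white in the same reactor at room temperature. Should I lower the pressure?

Your cure was almost certainly too short, so fix that first. Sixteen hours removes water but probably less than half of the urea. Leftover urea or its breakdown products seem to cause this reaction, although the chemistry and the amount needed are unknown. The black portion will not wash clean.

Return the other three quarters to a vented oven at 105 °C and graph their weight. Expect a straight decline until around hour 36, followed by further loss from labile products until around hour 55. Budget about 72 hours altogether, but take the tray out once your graph has almost flattened, since endless heating acidifies and browns the cotton.

You started with 55.3 g of solids, and removing 28.2 g of urea leaves 27.1 g. Your remaining share should therefore settle a little above 20.3 g, allowing for retained ammonia. A light tan surface is acceptable.

Then blend it, let it regain about 6% moisture and gas a spatula tip. If that darkens only slightly, run the rest at about 1.1 bar for four hours.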